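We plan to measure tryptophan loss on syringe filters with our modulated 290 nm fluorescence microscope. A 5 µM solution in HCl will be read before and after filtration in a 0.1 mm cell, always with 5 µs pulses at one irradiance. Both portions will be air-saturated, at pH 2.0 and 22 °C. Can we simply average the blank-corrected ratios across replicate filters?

Inner-filter absorption is the usual worry, but it is negligible at 5 µM over so short a path. Your pulses are long enough, though, for light to redistribute molecules between forms of different brightness. In unbuffered acid, tryptophan brightens over 0.5–10 µs, probably through slow protonation changes, and this conceals its triplet decay. Kinetic measurements need about 40 mM HEPES or Tris, which evidently speeds the exchange.

To mislead you, however, that brightening would have to differ between the readings being compared. Yours share pulse width, irradiance and pH, so it multiplies both by the same factor and cancels.

Go ahead in HCl alone. Subtract the blank, divide each filtrate's signal by that of its unfiltered portion, and report the mean ratio and its spread as the fraction recovered.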